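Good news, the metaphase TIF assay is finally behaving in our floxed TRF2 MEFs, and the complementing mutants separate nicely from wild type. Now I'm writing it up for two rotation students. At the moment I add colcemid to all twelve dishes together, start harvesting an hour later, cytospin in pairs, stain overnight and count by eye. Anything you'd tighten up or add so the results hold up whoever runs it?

The main fix is to stagger the colcemid so each pair gets exactly one hour, then fix promptly. Mitotic arrest itself deprotects telomeres, normally after about four hours but apparently sooner with some TRF2 basic-domain mutants, so your later dishes may score higher. Randomise the order, and if wild type usually went first, confirm the separation once with matched timing.

I'd also specify these in the protocol:

- Keep time after Cre, confluence, colcemid dose (typically 100 ng/ml), swelling and spin settings constant.
- Include no-Cre, empty-vector and wild-type controls, and verify deletion and expression each run.
- Score untreated interphase nuclei for every line before calling metaphase TIFs inherited damage. An excess over wild type only in spreads suggests accelerated mitotic deprotection.
- Save images at fixed exposures and score them blind, using an example gallery to define positives.
- Count at least 30 metaphases per condition in three independent experiments, recording fusions separately.

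Have both students score the same coded images against your counts before they start.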